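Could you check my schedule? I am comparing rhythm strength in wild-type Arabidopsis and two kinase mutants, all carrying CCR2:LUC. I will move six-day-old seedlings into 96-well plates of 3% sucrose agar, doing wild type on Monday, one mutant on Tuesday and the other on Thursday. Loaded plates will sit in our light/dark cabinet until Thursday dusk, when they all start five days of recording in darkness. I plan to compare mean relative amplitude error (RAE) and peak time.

Sow everything together, entrain on the growth plates, and load all three genotypes late on Thursday. Extra light/dark cycles in wells can progressively damp the subsequent rhythm and delay it by about an hour per cycle. Your wild type would wait three cycles, which could make Thursday's mutant look stronger and earlier without any genetic difference.

Report the percentage of failed fits too, because averaging only fitted seedlings hides the weakest rhythms. For each genotype, calculate (sum of fitted RAEs + number of failures) / total seedlings. Higher values mean weaker rhythms.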